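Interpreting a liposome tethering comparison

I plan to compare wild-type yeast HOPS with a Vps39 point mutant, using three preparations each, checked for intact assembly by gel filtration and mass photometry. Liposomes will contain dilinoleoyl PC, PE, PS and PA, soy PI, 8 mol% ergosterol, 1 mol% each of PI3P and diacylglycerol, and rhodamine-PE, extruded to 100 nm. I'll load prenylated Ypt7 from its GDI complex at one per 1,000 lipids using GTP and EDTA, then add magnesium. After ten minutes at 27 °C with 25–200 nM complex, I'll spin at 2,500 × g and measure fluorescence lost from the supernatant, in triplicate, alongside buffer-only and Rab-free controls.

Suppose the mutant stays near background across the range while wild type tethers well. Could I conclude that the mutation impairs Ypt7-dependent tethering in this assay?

The number recorded here is rhodamine that leaves the supernatant, so the first question is what else could remove it. Single 100 nm liposomes should barely sediment at 2,500 × g, whereas large clusters can. Sticking to tubes or aggregation caused by magnesium and acidic lipids would appear in the buffer-only control. HOPS can also bind PI3P and curved membranes directly, but tethering by that route would appear in the Rab-free control, which defines how much of the wild-type signal depends on Ypt7.

The label itself should stay with the membranes, because rhodamine-PE has two acyl chains and exchanges slowly. Without SNAREs, little fusion is expected, and clustering alone should hardly alter its fluorescence. The dilinoleoyl lipids can oxidize, but both proteins encounter the same liposomes, so this is an unlikely explanation for a selective failure.

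Ypt7 could remain bound to GDI or stay in its GDP form. EDTA permits nucleotide exchange, and magnesium then secures the GTP-bound state, which GDI extracts poorly. One Rab per 1,000 lipids gives roughly 80 to 100 per liposome at full loading. Incomplete loading would affect both complexes, and strong Rab-dependent tethering by wild type would show that enough active Ypt7 had arrived.

The mutant might instead fall apart or aggregate before acting. Gel filtration and mass photometry on three preparations weigh against this, particularly as mass photometry works at nanomolar concentrations near those of the assay. It might also form pairs or small clusters that remain suspended, so a background reading would not prove that tethering is abolished. Failure to build sedimentable clusters across an eightfold concentration range would nevertheless be an impairment. Whether weaker Rab binding or altered geometry causes it lies outside the claim.

The risk of being misled appears low, and the comparison should go ahead as planned. With the Rab-free control near background, the supposed result would support, with high confidence, the conclusion that the mutation impairs Ypt7-dependent tethering in this assay.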